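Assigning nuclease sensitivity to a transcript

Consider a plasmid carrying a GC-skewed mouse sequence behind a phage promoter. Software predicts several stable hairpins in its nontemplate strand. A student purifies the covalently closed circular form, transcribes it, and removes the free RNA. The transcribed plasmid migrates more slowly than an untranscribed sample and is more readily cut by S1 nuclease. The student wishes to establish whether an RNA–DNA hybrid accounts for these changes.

The usual first test is to treat with RNase H and ask whether the extra S1 sensitivity disappears. That is the right test here.

It can mislead when an R-loop starts at a nick in the nontemplate strand. The freed end may fold on itself, so that RNA removal exposes a template gap and increases cleavage. This plasmid, however, is covalently closed. Whatever hairpins are predicted, the displaced strand remains attached at both ends and should reanneal once the RNA is gone.

Divide the transcribed and untranscribed samples in two. Incubate one half of each with RNase H and the other with buffer, then probe all four with the same S1 dose, saving undigested portions for comparison. The untranscribed DNA sets the baseline, since supercoiling alone can produce some S1 cutting. Confirm hybrid removal by loss of the S9.6 antibody supershift.

If RNase H returns mobility and cleavage to baseline, attribute the changes to R-loops. Sensitivity that is equally strong without transcription belongs to the DNA itself.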